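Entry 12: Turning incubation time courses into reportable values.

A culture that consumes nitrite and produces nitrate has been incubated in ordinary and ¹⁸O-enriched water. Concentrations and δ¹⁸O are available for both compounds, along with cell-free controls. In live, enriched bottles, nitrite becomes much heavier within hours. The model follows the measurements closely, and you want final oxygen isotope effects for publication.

The usual approach is to fit all bottles together, which forces them to share isotope effects and conceals any disagreement. When cells rapidly exchange nitrite oxygen with water, fitted effects can shift by several per mil with the label, although true effects cannot. Close fits do not exclude this, and a single water cannot reveal it.

Likely cause: The label amplifies errors in the description of exchange, and the effects compensate. This explanation is unconfirmed and experience is limited, so test your own culture as follows.

1. Prepare about four waters in triplicate, for example unlabelled, +25, +55 and +110‰. Represent every biomass batch at every level.

2. Write isotope mass balances with the nitrite exchange term k(δwater + εeq − δnitrite). Hold εeq at its abiotic value, about 12‰ at 30°C. Let k be the cell-free rate plus a fitted biological contribution.

3. Describe newly formed nitrate as approximately ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, combining the effects of nitrite oxidation and water incorporation.

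4. Fit one bottle at a time and graph all parameters against water δ¹⁸O. This is the essential step. Do not exempt E, because its narrower interval is no protection against bias. Combine bottles only when no trend appears.

5. Where there is a trend, impose one k on all bottles, refit, and repeat over a range of values. Inspect every effect, since flattening one may leave another sloping.

6. Publish any persistent drift as model uncertainty. For natural-abundance applications, prefer results from near-natural water, without assuming that they are unbiased, and use the full spread in sensitivity tests. Rely on strongly enriched bottles chiefly for exchange, and reconsider that rate at field cell densities.

7. Check that the priors permit both signs, and compare them with the posteriors. A parameter that barely moves has been poorly constrained by the experiment.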